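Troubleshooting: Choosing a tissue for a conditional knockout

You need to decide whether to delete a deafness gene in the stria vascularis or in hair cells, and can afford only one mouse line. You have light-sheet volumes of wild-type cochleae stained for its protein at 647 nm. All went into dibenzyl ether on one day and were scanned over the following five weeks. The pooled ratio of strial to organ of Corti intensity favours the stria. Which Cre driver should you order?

The usual approach is to subtract neighbouring background and target the brighter tissue, but here storage may have created that brightness. Beyond one to two weeks in dibenzyl ether, the stria acquires its own fluorescence at 647 nm, and even more consistently at 790 nm. It can outshine a perfectly preserved dye. Adjacent tissue cannot correct something so local, and pooling carries the bias into your breeding decision.

Before ordering, do the following.

1. Label every volume with its days in solvent, and recalculate the ratio from first-week scans alone.
2. Confirm with newly stained cochleae, incubated without rocking to protect the organ of Corti. Start dehydrating each batch three days before its session, and scan within seven days of clearing. Alternatively, move them from absolute ethanol into ethyl cinnamate, which allows several weeks' storage, provided your target shows through the remaining pigment.
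3. Include matched no-primary controls and plot each region against storage time, channel by channel, since the onset is only roughly known.

Count expression in favour of the strial driver only if fresh strial labelling clearly exceeds those controls.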